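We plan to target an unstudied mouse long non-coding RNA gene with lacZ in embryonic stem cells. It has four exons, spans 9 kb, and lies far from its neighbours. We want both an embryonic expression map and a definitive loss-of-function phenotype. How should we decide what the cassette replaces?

Your two aims pull on the same stretch of DNA. Whatever you leave may produce functional RNA, and whatever you remove may have helped the gene to be expressed.

Hotair shows the risk. Replacing nearly all of it from exon 1 yields the mutant phenotype but no working reporter, although the promoter remains. Starting in exon 2 gives faithful staining, perhaps because regulatory or splicing elements survive. That is only one locus, and exon 1 designs generally stain, but a full deletion could leave you without your map.

I would build two alleles. For the map, retain exon 1 and intron 1, replace from exon 2, and give lacZ its own start codon and Kozak consensus. For the null, delete the whole gene, then compare their phenotypes. Treat the reporter as unvalidated until about five day 12.5 heterozygotes, stained beside positive and wild-type controls, agree with in situ hybridization.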